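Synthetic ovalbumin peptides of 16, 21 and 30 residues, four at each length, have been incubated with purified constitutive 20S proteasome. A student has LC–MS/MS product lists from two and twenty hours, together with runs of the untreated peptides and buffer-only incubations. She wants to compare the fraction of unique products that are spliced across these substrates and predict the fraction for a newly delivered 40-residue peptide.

Counting possible fragment pairs predicts more splicing at 40 residues, but it treats all fragments as equally available. To get a better prediction, trace how a sequence reaches her list.

Some entries begin as synthesis errors. A deletion joins residues that should be apart, and ordinary cleavage then releases an apparently spliced peptide. Because its release needs enzyme, buffer controls miss it. She should remove control products, search the untreated peptides for faulty precursors, and reject products with matching junctions. Key survivors need confirmation with independently synthesized substrate. Other entries arise when products re-enter the proteasome, so she should use the two-hour lists.

The remaining entries begin with cuts in the intended chain. A fragment containing an original end needs one cut, while an interior fragment needs two. End fragments are more abundant and probably become splice partners more readily. She should therefore label products terminal when they contain the first or last substrate residue, in either partner, label the rest internal, and flag ambiguous mappings.

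Suppose there are A terminal and B internal unique products, with spliced fractions T and I. The spliced count is AT + BI. Dividing by A + B and writing w = A/(A + B) gives

spliced share = wT + (1 − w)I.

Reasonable starting values are T = 0.5 and I = 0.13, which give 0.13 + 0.37w. Extra length supplies more interior but no more ends, so w falls and the share falls with it. Assuming w is 0.1–0.3 for the 40-mer gives about 17–24%, whereas a 16-mer dominated by terminal products could approach half.

These defaults are weakly supported, especially beyond 35 residues. She should estimate w from a pilot digest and substitute her own T and I, comparing substrates within each class. Plotting all three against length tests the reasoning, and drift in T or I calls for length-specific values. Resampling whole substrates gives the uncertainty. The result measures sequence variety and cannot be read as molar yield.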